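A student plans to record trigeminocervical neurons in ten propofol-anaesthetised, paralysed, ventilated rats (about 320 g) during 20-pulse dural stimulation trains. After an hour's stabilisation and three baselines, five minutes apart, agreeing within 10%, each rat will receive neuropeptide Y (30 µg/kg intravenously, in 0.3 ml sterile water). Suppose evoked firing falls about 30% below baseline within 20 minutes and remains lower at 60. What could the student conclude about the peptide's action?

The electrode counts spikes, which reflect afferent drive, neuronal excitability and recording quality. Without a vehicle group, the question is what an inactive injection would have produced.

Water is a weak candidate. A volume of 0.3 ml is roughly 1.5% of blood volume and soon disperses into body water, so it should not depress firing for an hour. Drift deserves more thought, since baselines spanning ten minutes cannot guarantee sixty. However, it would have to produce a fall three times the baseline tolerance within 20 minutes, across ten rats already stabilised for an hour. Brief trains minutes apart cause little cumulative fatigue, and with steady propofol and unchanged spike shapes, firing should stay near baseline.

Neuropeptide Y also raises blood pressure, which could influence nociceptive transmission indirectly. These sensory neurons are not tightly governed by the baroreflex, though, and the pressor effect should largely fade before 60 minutes.

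The student can reasonably conclude that intravenous neuropeptide Y probably inhibits dural-evoked trigeminocervical firing, by about 30%. A vehicle time course would confirm this and refine the size, especially at 60 minutes, when drift matters most. The experiment does not identify the receptor or distinguish a central from a peripheral site of action.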